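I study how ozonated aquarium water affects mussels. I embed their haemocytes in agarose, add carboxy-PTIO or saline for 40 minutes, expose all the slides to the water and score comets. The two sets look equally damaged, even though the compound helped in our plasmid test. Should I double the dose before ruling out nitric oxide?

First incubate unexposed, embedded haemocytes with your present dose for 40 minutes at the same temperature, beside saline and a positive control. Despite protecting naked DNA, carboxy-PTIO alone can cause roughly 60% comet damage in lymphocytes, enough to conceal any benefit. Some other cells appear to tolerate it, so mussels need their own check. If damage exceeds saline beyond replicate variation, use less or incubate more briefly, then verify that plasmid is still protected. Failing that, change scavengers. Until that baseline is clean, your slides cannot rule out nitric oxide.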